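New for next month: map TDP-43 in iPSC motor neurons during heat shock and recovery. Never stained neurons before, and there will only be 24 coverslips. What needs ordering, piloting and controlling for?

Spend six coverslips on a pilot and 18 on the experiment: untreated, heat shock and recovery, in duplicate, ideally across three differentiations. Work out antibody dilutions on a spare cell line first.

Order these now:

- Get rabbit anti-TDP-43 (Proteintech's polyclonal is widely used, starting around 1:400), mouse anti-G3BP1 for granules and chicken anti-beta III tubulin for outlines. Add ISL1 or ChAT to check identity.
- You'll need cross-adsorbed 488, 568 and 647 secondaries, DAPI, methanol-free PFA, blocking serum and antifade mountant.
- If plating yourself, use #1.5 coverslips coated with polyornithine and laminin.

For the pilot, use one coverslip each for untreated cells, 42°C for 30 minutes, 42°C for 60 minutes, 60 minutes plus two hours of recovery, 0.5 mM arsenite for an hour as a granule control, and motor neuron identity. Omit the TDP-43 primary on that last one and leave its channel free to check background. Choose the mildest shock giving a clear response, and consider 43°C if neither does.

Detachment is the main risk, so pipette down the wall and never let the cells dry. Fix immediately by adding an equal volume of warm 8% PFA to the medium for 15 minutes. Permeabilise in 0.2% Triton for ten minutes, block in 5% serum for an hour, and apply primaries overnight at 4°C, then secondaries at 1:500 for an hour.

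Build in these controls:

- Measure temperature in a dummy well, because plates warm slowly.
- Handle untreated cells identically on a separate plate, and stagger treatments to fix together.
- Check TDP-43 knockdown and bleed-through in the spare line.
- Count surviving neurons, since losing affected cells can look like recovery.

Take confocal stacks at fixed settings and score 30 to 50 neurons per coverslip blind, treating each differentiation as one replicate. Measure nuclear to cytoplasmic ratio, nuclear foci and granule enrichment. Keep the nuclei unsaturated, as the clearest change may be inside them.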